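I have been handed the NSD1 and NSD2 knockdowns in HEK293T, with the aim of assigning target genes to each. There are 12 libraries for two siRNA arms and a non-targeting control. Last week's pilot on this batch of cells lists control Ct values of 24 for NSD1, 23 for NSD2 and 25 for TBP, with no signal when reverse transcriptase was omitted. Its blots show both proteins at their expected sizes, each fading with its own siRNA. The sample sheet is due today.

Equal arms go wrong when a line lacks one of the enzymes. That would worry me in HepG2, where NSD1 RNA is at most about 1% of TBP and its siRNA would probably yield only noise and off-target hits. Here, both transcripts are well clear of background in our own cells, and both proteins respond to knockdown. Each arm has something to deplete, so the ordinary design stands. I will enter four control, four NSD1 and four NSD2 replicates, use the same siRNA dose throughout, and send the sheet.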